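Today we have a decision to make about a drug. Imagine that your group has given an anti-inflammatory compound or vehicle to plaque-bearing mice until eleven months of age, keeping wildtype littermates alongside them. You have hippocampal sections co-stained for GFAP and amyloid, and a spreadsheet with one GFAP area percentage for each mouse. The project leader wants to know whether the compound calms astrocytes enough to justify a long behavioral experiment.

The words that catch a neuropathologist's ear are "plaque-bearing." Around plaques, astrocytes form dense, GFAP-rich clusters. Between plaques, they may lose GFAP. Your spreadsheet adds those changes together, so vehicle mice could score below wildtypes while having obvious focal astrogliosis. Worse, a compound that merely dimmed the distant astrocytes would look like a success.

So go back to the images. Take seven or eight matched sections per mouse, and draw the whole hippocampus, dentate gyrus, cornu ammonis, and stratum lacunosum-moleculare. Give every calibrated 8-bit image the same threshold, and measure the positive area.

Now comes the step that matters most. Pass that very mask through Analyze Particles in ImageJ, keeping objects from 1400 square micrometers upward, with circularity unrestricted and masks as the output. Leave watershed and hole filling off. That cutoff is a starting value for 40-micrometer sections at 10×, so pilot it and freeze it before comparing groups.

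Measure what survives inside your outlines. For each mouse, summed positive area over summed region area, times 100, is total coverage. Put surviving area on top instead, and you have clustered coverage. Compare both in every subregion, accounting for litter and multiple tests.

Laboratories disagree here, and most see total coverage rise, so check your own tissue. Overlay the masks, confirm that clusters sit on amyloid, and try neighboring settings. If broad wildtype networks survive, revisit the threshold and cutoff.

What would support going forward? You want less clustered coverage than with vehicle. If the compound also changes plaque burden, examine clustered coverage divided by plaque load in the plaque-bearing groups, remembering that the denominator alone can move that ratio. Then you can advise your project leader.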